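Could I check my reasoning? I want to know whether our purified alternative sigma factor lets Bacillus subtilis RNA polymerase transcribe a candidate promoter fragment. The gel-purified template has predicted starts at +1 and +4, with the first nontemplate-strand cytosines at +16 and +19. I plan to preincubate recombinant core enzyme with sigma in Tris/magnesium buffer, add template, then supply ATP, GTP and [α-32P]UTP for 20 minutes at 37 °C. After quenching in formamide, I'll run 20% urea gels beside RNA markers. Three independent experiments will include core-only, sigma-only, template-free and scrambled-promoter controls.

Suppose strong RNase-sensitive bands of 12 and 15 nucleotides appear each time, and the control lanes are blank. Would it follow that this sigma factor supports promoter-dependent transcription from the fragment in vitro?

Let me start with the lengths. Without CTP, polymerase should stop just before the first position requiring cytosine, which is +16. A start at +1 then gives 15 nucleotides, and a start at +4 gives 12. Both encounter the same block, so the cytosine at +19 matters only if there is readthrough. Your bands fit the prediction.

Now I ask what else could make them while leaving the controls blank. Core polymerase can initiate at fragment ends or nicks, but that should appear with core alone or the scrambled promoter. RNA carried with the enzyme could be extended or used as a template, but that should appear without added DNA. Labelling of DNA would not give RNase-sensitive products, and active polymerase contaminating the sigma preparation should show in the sigma-only lane.

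One possibility does escape those controls: a different sigma factor from the expression host could contaminate your sigma preparation and become active only when core is added. However, host sigma would most plausibly be carried over with host core, which the sigma-only reaction tests. It would also have to recognize this particular promoter and give strong products of both predicted lengths. I consider that combination unlikely.

Could the bands be abortive, slipped or cleaved transcripts? Slippage usually gives a ladder, and abortive products are mostly shorter, although the 12-nucleotide RNA could be a paused or shortened version of the longer one. Short RNAs bearing triphosphates can also migrate slightly differently from markers. These points limit exact start-site assignment, and halted products do not demonstrate full-length elongation. Your claim depends on neither, since the RNA still requires core, sigma and the intact promoter sequence.

I would accept your reading and proceed as planned. With those results, I would be quite confident that this sigma factor supports promoter-dependent transcription from the fragment in vitro, with only a small risk that a contaminating activity explains the pattern.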